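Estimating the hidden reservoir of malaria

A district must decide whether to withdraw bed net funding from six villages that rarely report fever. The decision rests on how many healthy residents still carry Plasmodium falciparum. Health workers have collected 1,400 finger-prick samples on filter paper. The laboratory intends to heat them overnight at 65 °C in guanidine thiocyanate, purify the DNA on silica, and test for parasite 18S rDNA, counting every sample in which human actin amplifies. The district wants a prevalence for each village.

Shorten the lysis to one hour, two at most, and purify immediately. Overnight heating in this buffer can make scarce parasite DNA undetectable while human DNA recovery improves. Carriers would then be counted as valid negatives, and the villages could lose their nets on a falsely low prevalence. Include a spot with about 2,000 parasites/mL in each batch, and count negatives only when its 18S amplifies. Because the evidence is limited to cultured parasites in one laboratory, check the procedure on weakly positive field spots, judging it by parasite Ct.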